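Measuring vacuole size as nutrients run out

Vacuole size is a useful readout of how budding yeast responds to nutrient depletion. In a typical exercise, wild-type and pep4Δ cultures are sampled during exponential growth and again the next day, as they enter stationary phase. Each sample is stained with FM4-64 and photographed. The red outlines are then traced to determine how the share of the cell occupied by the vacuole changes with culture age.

The two ages need different chases. Allow 30 minutes for growing cells but about 3 hours for early stationary wild type, in which dye reaches the vacuole much more slowly. Tracing sooner risks measuring endosomes. Older pep4Δ cells, like atg15Δ cells, lag further and are often incompletely labelled at 3 hours. These timings rest on limited qualitative evidence, so examine each strain at 3, 4 and 5 hours and adopt the earliest time at which red rims reliably match vacuoles in transmitted light. If none works, outline the vacuoles independently of the dye.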